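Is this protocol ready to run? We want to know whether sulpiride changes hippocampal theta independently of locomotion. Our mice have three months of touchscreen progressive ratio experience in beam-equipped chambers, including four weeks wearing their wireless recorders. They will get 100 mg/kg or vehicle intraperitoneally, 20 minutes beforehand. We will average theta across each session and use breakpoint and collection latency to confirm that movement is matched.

Most reviewers would ask whether the recorder disturbs behaviour, but four weeks of wearing it should have dealt with that.

My concern is that a few highly practised acts are being used to vouch for a whole session's movement. When dopamine signalling is partly blocked, animals can go on performing such acts on cue while doing less of their own accord. Extensive training probably shields those acts, though that explanation is untested here.

Screen touches and reward collection are your practised acts, whereas your theta average also includes all the wandering between them. Theta varies with locomotion, so less wandering could produce a difference that you would wrongly call independent of movement.

Change the movement control before starting. At this dose and delay, expect beam-break rates to fall by something like a quarter to a third even with breakpoint and latency unchanged. Synchronise the beams with the recordings, and compare front and rear breaks per minute separately against vehicle. Add video tracking so that, if activity does fall, you can compare theta between periods of equal running speed. Accept the conditions as matched only on those direct measures of movement.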